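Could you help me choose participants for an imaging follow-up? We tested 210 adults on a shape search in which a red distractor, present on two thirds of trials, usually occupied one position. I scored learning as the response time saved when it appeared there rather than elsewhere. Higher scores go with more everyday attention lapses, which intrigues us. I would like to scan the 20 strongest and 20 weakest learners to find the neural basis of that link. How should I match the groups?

Check the ranking before booking scans. Easily captured people have more time to save, so your strongest learners may simply be your most distractible. Calculate capture as rare-position minus distractor-absent response time, using different rare-position trials from those in the learning score. Then correlate learning with lapses, controlling for capture.

Next, plot odd-trial against even-trial learning scores, flag bivariate outliers by robust distance, and recompute reliability and both correlations without them. A few extreme people can make a mostly random ranking look dependable. Form groups only if reliability and the adjusted link hold up.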